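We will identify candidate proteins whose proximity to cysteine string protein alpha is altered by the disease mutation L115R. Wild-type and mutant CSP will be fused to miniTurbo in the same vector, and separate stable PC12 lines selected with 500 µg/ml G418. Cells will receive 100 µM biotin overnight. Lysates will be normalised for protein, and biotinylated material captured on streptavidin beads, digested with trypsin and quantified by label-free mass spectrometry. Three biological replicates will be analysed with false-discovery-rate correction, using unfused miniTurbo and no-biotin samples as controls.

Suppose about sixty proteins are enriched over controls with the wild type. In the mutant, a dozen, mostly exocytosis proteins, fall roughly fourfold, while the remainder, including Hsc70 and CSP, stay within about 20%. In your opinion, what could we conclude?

MiniTurbo biotinylates proteins within roughly 10 nm, so each protein's signal reflects the amount of active fusion, that protein's abundance and the time it spends nearby. Separate stable lines can express different amounts of fusion, and normalising total lysate protein does not correct for this.

Could lower mutant expression explain the losses? It would take roughly fourfold less fusion, which should pull down most of the sixty proteins together, including CSP, whose signal largely reflects self-labelling. Instead, CSP, Hsc70 and nearly fifty proteins in all stay within about 20%. The two fusions are therefore labelling comparably, and a difference of that size cannot produce a fourfold fall in one functional group.

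Provided the dozen pass false-discovery-rate correction, you can conclude that L115R selectively reduces labelling of a mainly exocytic set of CSP neighbours while preserving proximity to Hsc70 and the rest. These are the candidates the screen was designed to find. They suggest that mutant CSP spends less time near the release machinery, and follow-up can establish whether altered localisation, binding or client stability is responsible.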